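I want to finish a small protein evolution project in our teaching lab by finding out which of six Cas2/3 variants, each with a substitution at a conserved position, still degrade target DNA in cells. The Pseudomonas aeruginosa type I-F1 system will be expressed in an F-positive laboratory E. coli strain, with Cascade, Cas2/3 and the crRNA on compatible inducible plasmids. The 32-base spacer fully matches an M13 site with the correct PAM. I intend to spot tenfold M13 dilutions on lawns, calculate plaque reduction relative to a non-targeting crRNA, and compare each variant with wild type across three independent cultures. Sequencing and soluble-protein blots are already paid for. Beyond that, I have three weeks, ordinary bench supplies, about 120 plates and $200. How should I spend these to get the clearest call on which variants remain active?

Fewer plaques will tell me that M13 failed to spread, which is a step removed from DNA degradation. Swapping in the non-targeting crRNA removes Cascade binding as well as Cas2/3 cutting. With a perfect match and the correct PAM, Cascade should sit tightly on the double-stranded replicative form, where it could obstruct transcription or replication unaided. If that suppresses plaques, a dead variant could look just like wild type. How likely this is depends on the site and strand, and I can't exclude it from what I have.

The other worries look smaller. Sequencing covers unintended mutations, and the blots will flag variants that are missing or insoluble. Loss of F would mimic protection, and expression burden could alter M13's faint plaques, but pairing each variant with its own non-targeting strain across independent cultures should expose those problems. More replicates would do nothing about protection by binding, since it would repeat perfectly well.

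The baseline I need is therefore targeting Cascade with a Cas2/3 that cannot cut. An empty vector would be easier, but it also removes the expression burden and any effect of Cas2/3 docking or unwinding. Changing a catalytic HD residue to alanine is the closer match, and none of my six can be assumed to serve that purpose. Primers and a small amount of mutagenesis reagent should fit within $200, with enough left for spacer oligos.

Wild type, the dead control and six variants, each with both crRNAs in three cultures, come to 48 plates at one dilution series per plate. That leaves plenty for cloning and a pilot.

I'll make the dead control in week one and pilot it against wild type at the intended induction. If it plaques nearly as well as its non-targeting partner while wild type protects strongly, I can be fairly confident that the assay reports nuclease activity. If it protects substantially, what readout would binding alone be less able to satisfy? M13 may be vulnerable to bound Cascade wherever the target lies, so trying another spacer could use up my time and leave the same ambiguity. A multicopy plasmid, with the target away from its origin and resistance gene, only has to persist for a colony to grow. It has a better chance of tolerating binding while still being lost through degradation.

I'll therefore spend the oligo money on the existing protospacer and PAM, and clone them into a compatible plasmid during week one so that I can switch at once. I would transform each targeting strain with equal amounts of target or empty plasmid, then spot dilutions with inducer and selection for all plasmids. Three cultures of each take the same 48 plates.

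Binding may cost some colonies too, so the dead control remains my baseline. Provided wild type separates clearly from it, I'll call a variant active when its ratio of empty to target colonies exceeds that baseline by more than the replicate scatter.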